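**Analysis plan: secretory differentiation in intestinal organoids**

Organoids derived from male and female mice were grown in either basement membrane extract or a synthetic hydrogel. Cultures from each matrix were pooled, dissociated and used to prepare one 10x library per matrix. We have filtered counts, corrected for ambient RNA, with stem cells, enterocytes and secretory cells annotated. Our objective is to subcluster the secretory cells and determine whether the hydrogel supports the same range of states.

**Rationale.** Each matrix is represented by one library, so a preparation artifact would look like a matrix effect. Conventional gene filters miss Cmss1 and Cdk8, which can be raised across a whole mouse library even after ambient correction. Support for excluding these two is observational, and we will check their influence in our own data.

1. We will build a base list of mitochondrial, ribosomal, sex and dissociation genes, plus Cmss1, Cdk8, Gm42418 and Malat1, verifying each symbol against our reference. If a line overexpresses a transgene, we will also consider that gene and its pseudogenes.

2. The principal safeguard will come before subsetting. We will compare the libraries separately within stem cells, enterocytes and secretory cells. Genes with an absolute log2 fold change above 1, in the same direction in all three, will be flagged.

3. We will review those genes individually. A handful with no shared function will join the exclusion list. A coordinated program, such as a set of YAP targets, will be retained because the matrix could affect every lineage.

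4. Within secretory cells, we will select 3,000 variable features, remove the listed genes, and take the top 2,000 remaining into scaling and PCA. The count matrix will stay intact.

5. We will cluster with and without exclusions and compare loadings, markers and library composition. A state will be accepted only if it persists with coherent markers. Excluded genes will also be marked as suspect in differential expression tables.

6. We will assign sex from Xist and Y-linked counts and check that matrix-specific clusters contain both sexes. A cluster limited to one sex and library, with stress genes such as Cdkn1a and Fkbp5 recurring in another lineage, may reflect one donor culture or its handling. Any removal will be reported.

Matrix effects will remain provisional until replicate libraries are available.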